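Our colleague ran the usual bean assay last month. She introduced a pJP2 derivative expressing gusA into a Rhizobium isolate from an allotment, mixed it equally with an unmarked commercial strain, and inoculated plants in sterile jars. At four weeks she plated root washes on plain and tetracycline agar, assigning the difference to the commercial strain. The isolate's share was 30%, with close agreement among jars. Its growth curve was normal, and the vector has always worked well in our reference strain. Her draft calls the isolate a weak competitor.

That conclusion needs a measurement of plasmid retention first. The jars contained no antibiotic, and some wild isolates readily lose pJP2 derivatives despite their RK2 par genes. Her subtraction credits every such cell to the commercial strain. If a fraction r retains the plasmid, equally matched strains mixed equally give an index of r/(2−r). Retention of 60% would thus yield her 30% share with no real disadvantage. Close replicates, normal growth and good behaviour in another strain cannot rule this out.

She should proceed as follows.

1. Grow the marked isolate by itself without antibiotic for about 20 generations, plate on plain agar, and patch at least 100 colonies onto tetracycline. The fraction that grows is the retention.
2. Inoculate beans with the marked isolate alone and repeat the measurement at four weeks. This control matters most, because retention on roots can differ from that in culture. Unstained or patchy nodules on these plants also warn of loss.
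3. If there is loss, identify sensitive colonies from mixed jars by genomic fingerprinting or strain-specific PCR. Patching cannot tell the two sensitive populations apart, and competing the isolate against its parent would confuse loss with fitness cost.
4. If typing is unavailable, approximate the isolate's count as resistant colonies divided by the plant value of r, and only then subtract from the total. Calculate [p/(1−p)]/[p₀/(1−p₀)], using corrected final and initial shares p and p₀. Heavy loss calls for a repeat with a chromosomal marker checked against the parent.
5. Compare with nodule occupancy. High occupancy alongside low root counts suggests marker loss, although nodulation and colonisation can truly differ. She cannot assign unstained nodules in mixed jars to her isolate, because the competitor has no stable stain marker of its own.

Most isolates keep the plasmid, and any loss may explain only part of a decline. If retention on beans is close to complete, she can keep her numbers and her conclusion.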